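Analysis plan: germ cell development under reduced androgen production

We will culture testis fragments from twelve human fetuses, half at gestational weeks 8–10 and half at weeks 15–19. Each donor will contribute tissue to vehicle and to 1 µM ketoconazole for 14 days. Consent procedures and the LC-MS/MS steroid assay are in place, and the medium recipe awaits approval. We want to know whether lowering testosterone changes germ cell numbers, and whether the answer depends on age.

The primary comparison will use medium without added hCG or LH. Stimulating Leydig cells may offset ketoconazole's partial enzyme block, leaving us counting germ cells in tissue that never became deficient. Even the older explants should secrete enough testosterone unaided. A separate arm will receive 1 IU/mL hCG solely to establish responsiveness.

Medium will be replaced every 48 hours and pooled per fragment. For testosterone and androstenedione, percentage suppression will be 100 × (1 − treated/mean vehicle value from the same fetus). Tests will be paired by fetus within each age group.

We anticipate testosterone falling by about two thirds in younger tissue and by a third or somewhat more in older tissue. Because experience differs between laboratories and evidence for masking is thin, the analyst must verify suppression at each age before examining cell counts. Weak suppression will trigger a dose pilot monitored by cord structure, cleaved PARP and BrdU.

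Unchanged counts in older explants will not establish androgen independence, since those explants may have been less deprived.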